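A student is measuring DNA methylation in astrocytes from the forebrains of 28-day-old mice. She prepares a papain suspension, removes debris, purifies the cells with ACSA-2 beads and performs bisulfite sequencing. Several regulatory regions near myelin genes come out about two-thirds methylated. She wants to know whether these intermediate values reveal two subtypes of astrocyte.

Start from the fact that every diploid cell contributes two copies of an autosomal locus. Suppose a site is fully methylated in astrocytes and unmethylated in oligodendroglia. If oligodendroglia form a fraction p of a mixture of the two, then

observed methylation = 1 − p.

At this age, p can approach one-third after ACSA-2 selection, giving two-thirds methylation without any astrocyte subtypes.

Now trace where p comes from. Intact oligodendroglia survive debris removal, and some probably bind the beads through ATP1B2, the target antigen. Deeper sequencing or repeated selection will therefore barely change the value. However, they also display O4, which lets her extract them while the astrocytes are still unlabelled.

After Fc blocking, she should give the suspension 15 cold minutes with anti-O4 beads, wash it and pass it through a magnetized column. Only the unretained cells, including the column rinses, should receive ACSA-2 beads.

If p falls to around 0.06, the model predicts methylation above 90%. That residual is only a tentative guide, so she should measure both O4 staining and methylation with and without depletion.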